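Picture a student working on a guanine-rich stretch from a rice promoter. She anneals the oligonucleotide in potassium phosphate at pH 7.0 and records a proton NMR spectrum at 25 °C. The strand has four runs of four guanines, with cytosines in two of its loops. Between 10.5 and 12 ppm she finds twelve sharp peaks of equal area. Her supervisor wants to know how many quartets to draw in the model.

You want to say three, but look at those cytosines. If they pair and stack on an outer quartet, their pKa rises, and the pair can flicker between protonated and neutral forms. That can smear all four iminos underneath into the baseline. Four quartets then give twelve peaks. Could she just chill the tube? She cannot rely on that, because the loops may keep moving even below zero.

She should take that same folded sample and record it near pH 4.5, 5.0, 5.8, 6.5, 7.2, 8.3 and 9.4. She must never reanneal between points, since that can change the conformer mixture. Then she counts where intensity is fullest, probably below pH 6, dividing one conformer's total Hoogsteen imino area by four times its average one-proton area. Use areas, please, because four protons can share one peak.

Now, the evidence for this effect is narrow, and the mechanism is inferred. Her own check is whether iminos appear while the remaining fingerprint and aromatic conformer ratios hold. A whole new pattern suggests refolding, and then the acidic count cannot be carried back to pH 7.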